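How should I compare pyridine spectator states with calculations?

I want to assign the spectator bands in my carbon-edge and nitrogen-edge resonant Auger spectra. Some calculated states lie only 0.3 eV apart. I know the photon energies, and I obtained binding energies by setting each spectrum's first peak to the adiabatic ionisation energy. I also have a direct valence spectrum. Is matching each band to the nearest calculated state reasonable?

Rebuild your energy scale before assigning anything. On resonance, nuclear motion changes the vibrational populations of the ion, and the first peak you see may lie above the origin in binding energy. Calling it adiabatic makes all your binding energies too low, potentially by as much as your candidates' separation. The error can also differ between photon energies.

Anchor the scale on whichever valence band is least reshaped, even if it looks less sharp. To find it, calibrate your direct spectrum and compare the isolated participator (one-hole) bands with their resonant versions at equal resolution. Do this afresh at each edge, since a band can fade when its orbital has little density on the excited atom.

Take that band's recognisable peak, with direct binding energy BE_ref and measured resonant position KE_ref. Add Δ = hν − BE_ref − KE_ref to all kinetic energies, then subtract those from hν to recover binding energies. Carry the reference's precision and any remaining shape change into your error bars. If nothing is both isolated and stable, use a calibrant gas under identical analyser settings.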